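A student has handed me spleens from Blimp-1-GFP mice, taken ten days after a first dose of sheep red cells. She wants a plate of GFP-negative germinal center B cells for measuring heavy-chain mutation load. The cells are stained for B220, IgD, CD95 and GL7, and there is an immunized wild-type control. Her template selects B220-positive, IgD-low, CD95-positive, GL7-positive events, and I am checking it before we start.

Requiring GL7 causes trouble when the target is Blimp-1-expressing cells, because GL7 appears to fall as Blimp-1 rises and mutated, reporter-bright cells slip out of the gate. She wants only GFP-negative cells, however, so those bright cells were never part of her target. The standard germinal center gate suits this job, and I see no reason to widen it. I will keep her template, set the GFP threshold using the wild-type germinal center cells, and sort the GL7-positive cells below that threshold into her plate.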